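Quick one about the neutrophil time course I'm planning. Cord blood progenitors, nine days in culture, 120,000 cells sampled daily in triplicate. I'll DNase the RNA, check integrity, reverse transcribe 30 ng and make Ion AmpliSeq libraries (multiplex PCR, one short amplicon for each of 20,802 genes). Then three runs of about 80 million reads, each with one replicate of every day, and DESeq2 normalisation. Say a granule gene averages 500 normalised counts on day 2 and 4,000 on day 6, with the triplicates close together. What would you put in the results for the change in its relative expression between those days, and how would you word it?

The counts give 4,000/500 = 8, so the issue is whether the measurement preserves that ratio. Roughly, 30 ng of RNA contains a few hundred million mRNA molecules. Each run spreads 80 million reads over nine or ten samples, giving about 8 to 9 million each. The gene therefore rises from about 60 to 470 reads per million, corresponding very roughly to tens of thousands and hundreds of thousands of input transcripts. Template is ample, and counting noise is only about 4.5% and 1.6%.

Multiplex PCR could distort these counts because amplicons differ in efficiency. However, the same amplicon is compared on both days, so its efficiency largely cancels, and each run contains every day. The bias would have to change with abundance, as it would if primers ran out. About a dozen cycles amplify at most 4,000-fold, turning 200,000 templates into roughly a billion products. Even a few nanomolar primer in 20 µL supplies tens of billions of molecules. Saturation might compress the most abundant transcripts, but is unlikely for one taking 0.05% of the reads, and exhaustion of shared reagents would slow amplicons broadly together.

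Maturation also changes RNA content per cell and lets a few granule transcripts take a large share of the library. DESeq2's median-based normalisation resists those dominant genes, and most of the transcriptome would have to shift severalfold in one direction to explain this result. Changing RNA content matters for a per-cell claim, but relative expression makes no such claim.

The results can therefore read: "Relative expression of gene X increased approximately eightfold between days 2 and 6 (mean DESeq2-normalised counts, 500 and 4,000; log2 fold change approximately 3; n = 3 per day)." The fitted confidence interval and adjusted P value should be added from the DESeq2 output.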